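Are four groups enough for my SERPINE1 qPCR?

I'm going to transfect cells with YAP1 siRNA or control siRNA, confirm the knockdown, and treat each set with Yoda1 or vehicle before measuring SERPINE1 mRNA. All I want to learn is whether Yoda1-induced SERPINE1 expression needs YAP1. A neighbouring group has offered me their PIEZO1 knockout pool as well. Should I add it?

Your four groups answer that question. Extra work arises when you attribute a downstream effect to PIEZO1. Such effects often vanish with the channel, but in MDA-MB-468 knockout pools, late vimentin and E-cadherin protein changes only partly reverse despite an abolished calcium response. Labs see different outcomes, so you would check that attribution in your own cells.

Your conclusion concerns YAP1 and holds whichever target Yoda1 acts through. Compare induction over vehicle between the two siRNAs, credit YAP1 with what knockdown removes, and keep the wording "Yoda1-induced". Run it as designed.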